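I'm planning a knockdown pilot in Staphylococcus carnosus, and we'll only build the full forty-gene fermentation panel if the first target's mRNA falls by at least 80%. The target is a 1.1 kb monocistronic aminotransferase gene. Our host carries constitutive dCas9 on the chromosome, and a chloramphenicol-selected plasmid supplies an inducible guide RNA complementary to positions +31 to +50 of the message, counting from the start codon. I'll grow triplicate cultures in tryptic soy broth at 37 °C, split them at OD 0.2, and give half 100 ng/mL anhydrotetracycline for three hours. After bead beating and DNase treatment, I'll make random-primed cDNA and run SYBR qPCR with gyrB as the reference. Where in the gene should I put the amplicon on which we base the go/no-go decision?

A guide complementary to the message pairs with the nontemplate DNA strand, which is the orientation in which dCas9 efficiently blocks elongation. Polymerase should therefore stall just ahead of the +31 to +50 site. Unlike knockdown by message cleavage, this leaves initiation intact, so a short 5′ fragment may continue to be made. An amplicon upstream of the block could count that fragment and understate repression, while one straddling the site would put a primer near sequence shared with the guide and its plasmid. The amplicon belongs wholly downstream.

The remaining question is how far downstream. The familiar preference for the 3′ end comes from oligo(dT) priming and has no force with random primers. A distal position also gives any internal promoter more opportunity to contribute signal, although nothing stated suggests that one exists. The gene is monocistronic, so operon polarity does not affect the choice. Message made before induction should be negligible after three hours, given typical bacterial half-lives of minutes. Random priming would also copy antisense RNA, but there is no particular reason to expect enough here to justify a strand-specific assay.

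The threshold does make the baseline important, since passing requires a residual signal of 20% or less. Genomic DNA that survives DNase would amplify just like cDNA and could obscure a real success. In addition, with dCas9 always present, any leaky guide expression could repress the uninduced half and shrink the apparent knockdown. Both are only risks, and neither changes the best position, but either could wrongly cancel a forty-gene panel.

The decision should rest on an amplicon of about 100 bp within roughly +150 to +300 from the start codon, and confidence in that placement is high. Run reactions without reverse transcriptase, and include an identically induced nontargeting guide strain as the unrepressed baseline for the 80% criterion.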